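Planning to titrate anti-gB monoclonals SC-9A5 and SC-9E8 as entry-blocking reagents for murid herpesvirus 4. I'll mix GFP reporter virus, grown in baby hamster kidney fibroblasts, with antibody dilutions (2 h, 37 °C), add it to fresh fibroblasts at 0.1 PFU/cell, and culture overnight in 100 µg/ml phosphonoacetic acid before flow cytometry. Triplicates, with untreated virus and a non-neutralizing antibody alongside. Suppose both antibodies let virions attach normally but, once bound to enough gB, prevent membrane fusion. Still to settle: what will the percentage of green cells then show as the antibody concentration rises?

Let's start with what a reporter neutralization assay relies on. It suits cell-free virus entering permissive cells, where fluorescence requires delivery of the genome and new gene expression. Our antibodies allow attachment, so could stranded virions make cells green? With an ordinary GFP expression cassette, any protein carried in with the inoculum is tiny beside what an infected cell makes overnight, particularly at 0.1 PFU/cell. A virion stuck on the surface or in an endosome will score as negative.

Next we need the antibody to offer no alternative way in. Coated virions can be taken up through Fc receptors, which matters in macrophages, but our fibroblasts lack them. Uptake would not bypass a complete fusion block anyway.

Finally, could phosphonoacetic acid hide infection? It inhibits viral DNA replication and hence late expression, but the usual reporter cassettes use promoters that work from incoming genomes. The untreated wells will confirm this, and the drug usefully confines us to one round of infection.

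So we expect the percentage of green cells to fall as either antibody rises, with little change at low gB occupancy, then a roughly sigmoidal decline towards background. Poisson statistics put the starting value at roughly 10%, although plaque units and GFP-forming units need not match exactly. The non-neutralizing antibody should stay near the untreated level. We can normalize to untreated virus and read off each half-maximal concentration as a valid measure of entry inhibition.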